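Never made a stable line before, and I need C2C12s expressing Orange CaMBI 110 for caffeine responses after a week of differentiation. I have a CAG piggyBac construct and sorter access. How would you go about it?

I'd make a sorted pool, since C2C12 clones differentiate unevenly. Lipofect low-passage cells at 50% confluence in a six-well plate with 2 µg construct and 0.5 µg piggyBac transposase plasmid. Include a well without transposase, and keep cultures below 70% confluence to preserve fusion.

Once that control fades, around days 10 to 14, sort using 488 nm excitation and roughly 585 nm emission. Collect medium and bright pools, skipping the top 5%, and freeze early. Overexpressed CaMBI can form puncta, leaving cells fluorescent but barely luminescent and unresponsive. This may not happen in C2C12s, so check day seven myotubes at high magnification and use the brightest pool that stays evenly fluorescent and fuses normally.

Differentiate near confluence on gelatin in DMEM with 2% horse serum, feeding daily. Switch to Matrigel if myotubes detach.

On day seven, add furimazine, record a baseline, then apply 10 to 20 mM caffeine with substrate held constant. Finish with 5 µM ionomycin to check whether caffeine saturated the sensor.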